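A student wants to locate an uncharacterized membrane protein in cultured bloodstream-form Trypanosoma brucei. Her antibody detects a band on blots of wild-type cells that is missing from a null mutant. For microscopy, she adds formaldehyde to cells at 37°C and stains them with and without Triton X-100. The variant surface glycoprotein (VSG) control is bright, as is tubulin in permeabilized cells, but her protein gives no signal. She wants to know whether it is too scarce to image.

**Question 1. Do these slides show that the protein is too scarce?**

No. Fixation at 37°C can abolish staining of proteins beneath the VSG coat. Warm, mobile VSG probably becomes cross-linked over its shorter neighbours, whereas cold fixation preserves gaps that admit antibodies. Triton removes lipid and leaves the cross-linked protein in place. VSG and permeabilized tubulin stain either way, so neither control reveals the failure.

**Question 2. How should she prepare the next sample?**

Above all, the cells must be cold before fixative touches them. Room temperature may still weaken staining.

She should cool the centrifuge to 4°C and put 6% paraformaldehyde and buffer on ice. The buffer is PBS at pH 7.5 with 40 mM sucrose and 10 mM glucose, since starved cells can shed VSG. She dilutes the warm culture immediately with five volumes of ice-cold buffer, pellets it at 4°C, and washes once more in the cold to remove serum.

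After gentle resuspension in cold buffer, she adds an equal volume of fixative, giving 3%, and holds the tube at 0°C for 10 minutes. She washes twice, preferably cold, settles the cells on poly-lysine, blocks for an hour in 5% BSA with 0.1 M methylamine, and stains. Blocking and staining can be at room temperature.

**Question 3. How can she interpret any signal?**

She should compare 0°C and 37°C fixation, each with and without 0.1% Triton, at identical imaging settings. Signal throughout suggests an exposed epitope, a need for detergent suggests an internal one, and a need for cold alone suggests an external one under the coat. VSG, tubulin and the invariant surface glycoprotein ISG-70 are the respective controls. This comparison matters because evidence for the effect is limited and qualitative. Her null mutant checks specificity, a fluorescent fusion checks for movement during chilling, and non-penetrating labelling tests surface exposure.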